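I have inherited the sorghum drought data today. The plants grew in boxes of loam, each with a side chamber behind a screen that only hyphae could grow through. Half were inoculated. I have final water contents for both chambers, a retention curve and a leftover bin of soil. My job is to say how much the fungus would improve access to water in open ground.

Open ground has no screen, so do my controls really represent it? Loam may shrink from a screen as it dries, leaving water stranded. A fungus that simply reconnected the two sides would look useful in a subtraction.

My retention curve could miss that. I need replicate fungus-free cores, 5 cm high and packed like the boxes, half with screen across the middle. I'll saturate them, let them evaporate from above, weigh them twice daily and log tensiometers 1.25 cm either side of the middle. A steeper potential drop with screen, at similar flux, means a barrier.

Then I'll turn each root chamber's moisture into a potential, find that value on the upper sensors, and translate the matching lower readings into screened and unscreened moisture predictions. Anything beyond sensor range gets flagged.

Controls ought to land on the screened prediction, allowing for scatter, distance and drying rate. If inoculated chambers land on the unscreened one, reconnection is explanation enough. Only drying past it suggests more. Few soils have been examined, so I won't presume the outcome.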